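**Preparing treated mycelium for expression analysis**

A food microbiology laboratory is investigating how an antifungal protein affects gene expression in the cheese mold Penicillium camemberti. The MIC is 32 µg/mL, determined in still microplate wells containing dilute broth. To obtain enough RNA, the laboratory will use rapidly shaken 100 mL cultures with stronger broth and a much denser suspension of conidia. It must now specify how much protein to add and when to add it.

Settle the timing first. To examine the acute response, grow the mycelium for about two days, then expose it for one to three hours, starting with MIC/4, here 8 µg/mL. The biomass is then already present. To examine growth under continuous exposure, add the protein with the conidia. One design cannot replace the other, since a gene may respond in opposite directions in the two.

For continuous exposure, a customary dose such as MIC/10 or MIC/40 may produce no harvest. Growth in shaken flasks can cease at roughly MIC/60 and fall about twentyfold at MIC/130, even with stronger broth and denser inoculum. These values derive from one protein and fungus pairing and indicate only how far down to search.

Prepare an untreated control and a twofold series from 2 to about 0.03 µg/mL, matching the intended vessel, volume, shaking, medium, inoculum and duration. Widen the series until partial growth is bracketed. Choose by mycelial weight a dose that inhibits consistently yet supplies enough tissue, then divide the required mass by the yield per flask and round up to obtain the flasks per replicate.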